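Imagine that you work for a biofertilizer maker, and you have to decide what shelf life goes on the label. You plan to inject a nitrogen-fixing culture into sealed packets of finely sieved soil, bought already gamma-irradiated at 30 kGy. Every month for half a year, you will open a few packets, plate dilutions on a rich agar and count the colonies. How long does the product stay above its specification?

Now, whose colonies are those? Heavy irradiation can leave living bacteria in soil, and counting them could make a failing product pass. So inject some packets with sterile water, store them alongside the product, and plate them at the beginning, midpoint and end. Hold those plates for a week or longer. If anything grows, try autoclaving the carrier in heat-safe final packets within a few days before inoculation, and run the same test on that carrier. Base your label on total counts only when the water-only packets give blank plates throughout.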